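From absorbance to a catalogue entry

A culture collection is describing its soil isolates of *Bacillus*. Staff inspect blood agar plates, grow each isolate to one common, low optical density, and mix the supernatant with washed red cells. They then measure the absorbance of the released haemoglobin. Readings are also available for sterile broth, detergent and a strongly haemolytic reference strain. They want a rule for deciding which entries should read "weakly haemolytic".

Broth supplies the background absorbance and detergent supplies complete lysis, so percentage lysis is L = 100 × (sample − broth)/(detergent − broth).

A supernatant contains only the activity present at harvest. L is therefore a function of harvest density d, and the shortfall from the reference is G(d) = L(reference, d) − L(isolate, d).

Consider one isolate whose activity always stays low and another whose activity rises late. Both give a positive G early. Replication estimates that gap more precisely without distinguishing them, and agar is simply another condition under which both may look faint. Only at a higher density does the second isolate's gap close.

It follows that G must be measured at least twice. Choose early and later densities from growth curves, assay independent cultures with matched strong and weak controls, and dilute saturated samples. Enter weak only if both gaps clearly exceed control variation, allowing for multiple comparisons. A gap that closes means strong but density dependent, while an early gap alone means unresolved.

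Such catching up occurs in *Brachyspira hyodysenteriae*. The later harvest checks whether it also occurs here.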